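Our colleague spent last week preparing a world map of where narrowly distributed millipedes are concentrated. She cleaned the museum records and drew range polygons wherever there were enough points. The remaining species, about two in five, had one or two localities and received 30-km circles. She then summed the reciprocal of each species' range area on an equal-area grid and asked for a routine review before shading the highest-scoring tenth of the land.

The weights need changing first. A circle around a lone record usually understates the range, so 1/A turns collecting sites into apparent hotspots. Keep every millipede, but sum 1/(A + c), where A is range area and c starts at 60,000 km². That is deliberately about twenty circles, because damping must reach the ranges these species might really have. Compare maps from c = 0 to 120,000 km², and take the smallest value at which isolated specks largely fade while well-documented small centers remain. The starting value was picked by eye, so this check matters.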